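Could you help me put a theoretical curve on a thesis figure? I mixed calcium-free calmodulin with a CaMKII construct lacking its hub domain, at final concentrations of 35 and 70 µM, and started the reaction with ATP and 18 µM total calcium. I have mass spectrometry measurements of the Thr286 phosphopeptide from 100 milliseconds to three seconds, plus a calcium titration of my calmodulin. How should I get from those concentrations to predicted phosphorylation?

In the first seconds after a small calcium addition, very few calmodulin molecules have both lobes filled. Reading full occupancy from your equilibrium titration could therefore put the curve a hundred times too high, swamping the severalfold loss from ignoring kinase binding by partly filled molecules.

Instead, integrate rate equations for zero to two ions per lobe, conserving calcium and letting every state bind kinase. Have paired subunits phosphorylate at roughly 1 per second with four ions, and 10 to 20 times slower with one lobe loaded. That overshoot is a theoretical estimate, so overlay both predictions on your measurements.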